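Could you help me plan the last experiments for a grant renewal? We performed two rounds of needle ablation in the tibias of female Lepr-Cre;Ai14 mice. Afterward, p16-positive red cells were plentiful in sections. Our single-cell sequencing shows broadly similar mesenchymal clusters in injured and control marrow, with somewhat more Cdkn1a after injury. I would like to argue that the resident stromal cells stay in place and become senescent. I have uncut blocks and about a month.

Spend the month finding out which red cells carry p16. I would expect mainly adipocytes, since repeated injury sends stroma toward fat and the label follows. Females can be especially prone to this accumulation. Your similar clusters do not rule it out, because dissociation loses most mature adipocytes. Sorting cells for qPCR would have the same blind spot.

In the first week, cut injured and control blocks and stain for p16, perilipin and LepR.

In the second, collect z-stacks and decide whether each red cell is an adipocyte, a perilipin-negative LepR-positive stromal cell, or something else. Take particular care with nuclei pressed against lipid droplets.

In the third, count each type per marrow area in every mouse. Work out what proportion of that type is positive and what proportion of all positives it supplies.

Then write the proposal around those counts, as my expectation rests on limited evidence. Propose stromal senescence only if positivity rises within stroma itself. If fat dominates, describe senescence-associated markers predominantly in Lepr-lineage adipocytes, and propose colony-forming and osteogenic assays to assess stromal function.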